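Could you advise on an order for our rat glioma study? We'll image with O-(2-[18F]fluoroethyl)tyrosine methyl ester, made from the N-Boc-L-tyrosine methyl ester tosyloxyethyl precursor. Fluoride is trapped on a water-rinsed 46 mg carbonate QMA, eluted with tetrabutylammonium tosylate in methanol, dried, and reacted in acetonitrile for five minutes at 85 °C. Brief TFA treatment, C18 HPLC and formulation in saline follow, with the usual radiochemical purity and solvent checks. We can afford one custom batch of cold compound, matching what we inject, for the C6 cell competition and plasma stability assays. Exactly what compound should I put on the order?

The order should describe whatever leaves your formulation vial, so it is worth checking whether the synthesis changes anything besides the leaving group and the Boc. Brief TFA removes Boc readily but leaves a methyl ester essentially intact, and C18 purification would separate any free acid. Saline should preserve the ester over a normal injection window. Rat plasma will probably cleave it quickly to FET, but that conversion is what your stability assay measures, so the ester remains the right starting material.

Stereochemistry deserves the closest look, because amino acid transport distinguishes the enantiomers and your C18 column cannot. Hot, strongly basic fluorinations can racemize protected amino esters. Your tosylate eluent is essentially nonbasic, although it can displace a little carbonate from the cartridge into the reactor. Is a little enough to matter? The precursor is also present in only micromole amounts, and base need not be consumed as it removes and returns the alpha proton. I therefore can't infer L product from L precursor.

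Reasoning won't supply the size of the loss. What is known comes from a small amount of experimental data on similar precursors, where Boc methyl esters tend to racemize almost completely in acetonitrile at 85 °C, even after tosylate elution. Keep your water rinse, because bicarbonate conditioning makes the eluate more basic still. The more promising remedy is different protection, preferably N-trityl with a tert-butyl ester, although you would then have to make the methyl ester after labeling and validate that step.

As the synthesis stands, you risk injecting nearly equal amounts of D and L, so the compound to order is O-(2-fluoroethyl)-DL-tyrosine methyl ester hydrochloride. Before releasing the order, check one labeled batch by chiral HPLC, using a racemic standard to show that the peaks separate.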